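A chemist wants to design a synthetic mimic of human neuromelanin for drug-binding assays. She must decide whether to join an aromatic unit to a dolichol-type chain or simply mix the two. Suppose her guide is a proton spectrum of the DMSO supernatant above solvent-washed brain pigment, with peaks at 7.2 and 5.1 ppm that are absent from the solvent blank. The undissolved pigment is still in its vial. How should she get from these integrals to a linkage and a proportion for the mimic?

A hasty design would join groups that may belong to separate molecules, in a proportion set by how easily they dissolve.

To see this, divide each integral by the number of protons it represents. The resulting aromatic-to-chain ratio is R = (A/D) × (a/d), where A and D are the amounts in the solid, and a and d are the fractions extracted. R equals the solid's composition only if a = d. Because little of this pigment dissolves, a can greatly exceed d. A solvent blank measures neither fraction.

After extraction, A(1 − a) and D(1 − d) remain. If the fractions stay roughly constant, the next extract gives R × (1 − a)/(1 − d). A falling ratio thus reveals separable aromatic material, which suggests the test:

1. Save the first extract. Stir the pellet very slowly in 0.7 mL of fresh DMSO-d6 for 48 hours, centrifuge, and repeat for a third extract.
2. Measure all three with identical settings and an internal standard, discounting peaks in a tissue-free procedural blank.
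3. Calculate R for each, continuing while it changes.
4. Run HSQC and water-suppressed diffusion spectroscopy on the first extract. Rely on diffusion if everything fades together, remembering that it cannot distinguish free dolichol from pigment components of similar size.

In human neuromelanin isolated with SDS and proteinase K and washed with methanol and hexane, 7.2 ppm disappears after two or three extractions while 5.1 ppm persists. That evidence is thin, and another isolation may differ, so her own series must decide. The departing compound could be foreign or a small melanic oligomer.

Even a steady R would not prove a bond, and with the melanic part expected to go undetected, it would not give the whole pigment's composition. She should postpone the synthesis until the series is complete and, if R falls, base neither a linkage nor a proportion on that aromatic peak.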